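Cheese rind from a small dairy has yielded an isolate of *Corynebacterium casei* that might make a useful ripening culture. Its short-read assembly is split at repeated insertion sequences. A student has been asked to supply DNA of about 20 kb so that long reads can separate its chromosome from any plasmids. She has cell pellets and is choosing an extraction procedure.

**1. Most people would reach for beads or detergent. Why hesitate?**

In the related *C. glutamicum*, physical disruption can leave 2–8 kb pieces, while detergent alone fails to free DNA.

**2. What should she try?**

She should combine Zymolyase 100T (15 units/ml), 5 mM DTT and 2% each of SDS, Triton X-100 and Tween-80 in 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Incubation takes 30 minutes at 50°C, then 3 hours at 37°C.

**3. Why use a yeast reagent?**

Besides glucanase, it contains protease, which may weaken the envelope. Success in her species is unproven, so she should size a pilot extract first.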